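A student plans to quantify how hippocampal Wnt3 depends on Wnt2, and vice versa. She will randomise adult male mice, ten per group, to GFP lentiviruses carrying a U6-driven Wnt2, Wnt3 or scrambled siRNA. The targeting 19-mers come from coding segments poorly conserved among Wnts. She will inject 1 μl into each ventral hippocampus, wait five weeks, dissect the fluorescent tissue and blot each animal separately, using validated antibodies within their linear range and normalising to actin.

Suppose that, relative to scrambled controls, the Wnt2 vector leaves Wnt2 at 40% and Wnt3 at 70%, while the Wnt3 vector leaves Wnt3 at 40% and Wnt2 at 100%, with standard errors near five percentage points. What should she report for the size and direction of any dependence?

The first thing I'd check is whether the Wnt2 siRNA could silence Wnt3 directly, since that would mimic one-way dependence. Cleavage needs extensive pairing, which the poorly conserved targets make unlikely. A chance seed match remains possible, but nothing here suggests one that would remove 30% of this particular protein. A second Wnt2 sequence would strengthen the attribution.

Next, consider what else differs from the scrambled controls. Surgery, virus, GFP and small RNA expression are shared, so their effects should largely cancel. Actin might not cancel if knockdown changed the tissue's composition, but actin per unit tissue would have to rise by about 40% to create this drop, which is implausible without conspicuous changes at equal protein loading. Untransduced cells in the dissected tissue don't cancel either. They pull values towards 100%, so the figures describe the tissue and may understate changes in transduced cells. However, both vectors reduced their own targets equally, so dilution is a poor explanation for the asymmetry.

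She should report a partial, one-way dependence of Wnt3 on Wnt2. Lowering Wnt2 by 60% lowered Wnt3 by about 30%, with a rough 95% interval of 20–40%, or 15–45% if the quoted errors exclude uncertainty in the controls. Lowering Wnt3 by 60% left Wnt2 unchanged to within roughly 10–15%. This applies to protein in the transduced ventral hippocampus at five weeks, and the regulation need not be direct.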